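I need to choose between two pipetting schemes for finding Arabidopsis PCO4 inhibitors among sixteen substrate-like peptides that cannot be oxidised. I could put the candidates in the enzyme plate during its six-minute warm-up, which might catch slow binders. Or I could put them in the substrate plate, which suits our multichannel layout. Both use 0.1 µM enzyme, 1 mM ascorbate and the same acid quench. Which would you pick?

The final mixtures are identical, but in one scheme the enzyme has already been handling a decoy. Proteins don't always relax as soon as a ligand leaves, so wells with the same contents can react at different speeds.

In your first scheme, the candidates are the decoys and the warm-up is their opportunity. PCO4 can emerge from such treatment several times faster than its vehicle control, probably because a more active conformation persists after substrate takes over. A peptide that slows the enzyme under the second scheme could thus be recorded as an activator under the first.

Use the substrate plate for your primary screen. Make it up with 400 µM candidate, 40 µM substrate and 10 mM TCEP, warm it separately, and combine it with an equal volume of double-strength enzyme mix. Call a hit when the initial rate drops below vehicle by more than the controls vary. To look for slow binders, run the enzyme-plate scheme as an additional condition, giving each scheme its own vehicle and unrelated-peptide wells. Read a lower candidate-to-vehicle ratio after preincubation as possible slow inhibition, and a higher one as possible priming.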